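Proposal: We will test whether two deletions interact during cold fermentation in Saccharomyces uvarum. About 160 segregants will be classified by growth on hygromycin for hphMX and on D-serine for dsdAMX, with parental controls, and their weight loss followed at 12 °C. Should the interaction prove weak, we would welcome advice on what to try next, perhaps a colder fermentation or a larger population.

Review: Both fallbacks retain a classification that is read from behaviour and never verified in the individuals being compared. Whenever such sorting is imperfect, each class is diluted with the other, and adding individuals only estimates the diluted difference more tightly. Here, misfiled single and double mutants could make a substantial interaction look negligible, even with clean parental controls and even segregation.

In S. cerevisiae, dsdAMX plate calls can fail much more often than antibiotic calls. That rests on little evidence and has no established cause, so for S. uvarum it is only a suspicion, but it is cheap to settle.

I would make the first contingency a colony PCR of that locus in all the fermented stocks, whichever way they scored. Design a flanking primer, a cassette primer and a native-gene primer to distinguish the alleles by size, and run both parents and a no-template control. Tabulate bands against plate calls, and retest conflicts from single colonies. If the plates are sound, the two should agree across all four classes. Otherwise, refit with corrected genotypes before fermenting anything else.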